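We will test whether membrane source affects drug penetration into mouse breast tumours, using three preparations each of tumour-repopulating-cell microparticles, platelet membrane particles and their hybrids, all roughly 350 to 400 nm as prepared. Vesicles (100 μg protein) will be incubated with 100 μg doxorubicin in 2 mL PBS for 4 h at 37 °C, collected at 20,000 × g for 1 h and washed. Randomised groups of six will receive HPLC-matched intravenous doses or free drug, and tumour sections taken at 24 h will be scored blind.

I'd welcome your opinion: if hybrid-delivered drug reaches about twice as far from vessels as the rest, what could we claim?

Attributing the difference to membrane source requires the particles to remain comparable at injection, and their sizes were measured before loading. Incubation and pelleting could aggregate one type more than another. However, doxorubicin at 50 μg/mL is a mild passive load, and 20,000 × g is an ordinary collection force for vesicles this large. To explain a twofold advantage, both parent particles would have to clump substantially, or the hybrids fragment, consistently across three preparations. Modest shifts are more likely, and sizing the final suspensions would confirm that. Differences in loading efficiency are largely handled by matching doses by HPLC.

A second possibility is that more drug reaching the tumour makes the signal detectable farther out without changing the shape of its gradient. As a rough illustration, if the signal falls exponentially and starts at five times the detection limit, doubling its visible reach requires about five times as much drug beside the vessel. That would be a large advantage over both similarly sized parents, so brightness could contribute but is unlikely to explain everything unless the comparator signals are barely above background. The same sections can settle this by comparing the distance over which intensity halves.

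The result would support the claim that, at equal injected dose and similar particle size, hybrid membrane particles distribute doxorubicin about twice as far from vessels at 24 hours as either parent particle or free drug in this model. Membrane source would therefore affect drug penetration, as proposed. The claim concerns the drug, since its position does not reveal whether intact vesicles travelled that distance or released it along the way. The transport mechanism and any improvement in tumour control would need separate experiments.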